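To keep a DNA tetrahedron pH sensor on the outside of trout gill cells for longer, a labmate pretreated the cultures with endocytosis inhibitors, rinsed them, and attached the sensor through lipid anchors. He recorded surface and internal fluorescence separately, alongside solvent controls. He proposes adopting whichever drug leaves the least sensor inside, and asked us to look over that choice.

The emptiest cells may also carry the least sensor outside. Pretreatment can weaken binding even through lipid anchors, so he should plan on losing both signals.

For each compartment, he should subtract background and divide by the solvent value. Only an internal fraction well below the surface fraction suggests slowed entry, and he should confirm that against controls loaded to equal surface brightness. He should then choose by how much sensor remains outside. Support comes from a different cell and particle, so his surface readings must settle whether binding suffers here.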